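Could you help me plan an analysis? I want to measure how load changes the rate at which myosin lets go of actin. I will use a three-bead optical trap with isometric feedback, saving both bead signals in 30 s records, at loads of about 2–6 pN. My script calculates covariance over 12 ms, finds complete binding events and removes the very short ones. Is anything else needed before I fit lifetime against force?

Yes, inspect the short gaps before removing anything. Under feedback, covariance can jump for a few milliseconds within an apparent attachment, and even a detector that demands a full return to the unbound level can call that a release. If myosin is still attached, you get shortened lifetimes and a baseline taken under load. This was noticed with human β-cardiac heavy meromyosin on one instrument, and its cause and frequency are unknown.

I would use this workable, though unvalidated, plan.

1. Overlay motor-bead force from gaps under 24 ms, twice your window, on clear detachments at similar loads. Use nearby unbound stretches to define baseline tolerance.
2. Join events across those gaps only where force holds longer than after a clear detachment and never reaches baseline. Joining true rebindings would inflate lifetimes.
3. Only then remove events under 24 ms and measure forces, taking each baseline after the final release, once force has relaxed.
4. Fit joined and unjoined lists, and state the fraction joined.

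Keep your original analysis if the gaps relax normally or hardly change the fit. Otherwise, use the joined events where force holds, and report both fits if you cannot tell.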